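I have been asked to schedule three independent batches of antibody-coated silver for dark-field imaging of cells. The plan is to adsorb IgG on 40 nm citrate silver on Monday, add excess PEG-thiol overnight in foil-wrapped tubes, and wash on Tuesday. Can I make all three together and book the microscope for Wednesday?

That timetable assumes that two ingredients can share a fixed resource when one is in surplus. Often the surplus starves whatever else depends on it. I remember that too much purified oxygenase can slow a lysate assay, probably by tying up scarce partner proteins needed for complete complexes.

My scarce item is metal surface, and thiols bind silver strongly. If they take it over, my three batches will agree nicely on weak staining, and I will blame the cells.

On citrate gold, this treatment can leave adsorbed antibody undetectable, probably by displacement, whereas a sulfur-terminated PEG linker keeps about half. Other labs' results vary, and for silver it is only my suspicion, so the first week goes to a pilot. On Monday I will react IgG with orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, overnight at 4 °C. On Tuesday I will coat and backfill linked and unmodified samples. On Wednesday I will wash, strip with DTT and hot SDS, and run a gel. I will book the replicates once one route shows retained antibody.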